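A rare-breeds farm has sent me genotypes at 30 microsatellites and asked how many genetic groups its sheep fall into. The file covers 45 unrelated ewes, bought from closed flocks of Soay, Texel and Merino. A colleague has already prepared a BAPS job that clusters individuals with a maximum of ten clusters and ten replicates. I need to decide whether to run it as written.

Could a maximum of ten be too restrictive? It also limits how finely BAPS divides the starting sample, which matters when a thousand or more individuals conceal small, weakly differentiated populations. In that situation I would compare against the score from clustering whole flocks and raise the maximum into the hundreds.

Here I have only 45 ewes from strongly separated breeds, so there is no large sample for a faint group to get lost in. I will run the job as written, confirm that the replicates agree and report the highest-scoring partition.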